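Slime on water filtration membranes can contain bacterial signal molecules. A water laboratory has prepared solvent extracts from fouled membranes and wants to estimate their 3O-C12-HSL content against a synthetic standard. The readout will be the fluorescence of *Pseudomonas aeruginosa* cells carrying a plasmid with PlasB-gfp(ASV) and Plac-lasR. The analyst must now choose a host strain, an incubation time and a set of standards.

Most analysts would delete both lasI and lasR, trusting the plasmid to supply the receptor. Yet Plac-lasR can be effectively silent, making every extract look empty. Keep chromosomal lasR in a ΔlasI host until complementation is proven. Outcomes vary between laboratories, so check both hosts with and without 1 µM standard.

Follow fluorescence for at least six hours, since GFP(ASV), whose half-life can be about that long, settles and clears slowly. Because 1 µM may not saturate, space trial standards logarithmically from 1 nM to at least 10 µM, confirm a plateau, and add standards near the midpoint.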